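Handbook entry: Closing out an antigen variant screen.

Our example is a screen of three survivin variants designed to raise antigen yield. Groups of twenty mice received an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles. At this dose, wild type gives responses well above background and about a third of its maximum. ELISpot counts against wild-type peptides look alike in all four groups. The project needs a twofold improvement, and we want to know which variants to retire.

Most people would compare each variant with wild type and retire those that offer no worthwhile gain. That is the right approach here. A tie needs a second format when it comes from a potent adenoviral vector, which can hide an advantage even across several doses, possibly because each transduced cell still makes ample antigen. These mice received low-dose mRNA, and the response had room to rise, so the comparison is already a sensitive one.

1. Check the assay controls and subtract each mouse's unstimulated background. Failed stimulation or overcrowded wells would make the counts unreliable.

2. Take log10 of each response, using one value per mouse. The question concerns fold changes, and replicate wells are not independent animals.

3. Check the group size with n ≈ 16(s/log10 F)², where s is the standard deviation of the log responses and F is the gain worth detecting. If s is 0.3 and F is 2, one comparison needs about sixteen mice per group. Three comparisons need somewhat more.

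4. Subtract the wild-type mean log response from each variant's mean, and calculate 95% confidence intervals by Dunnett's method. This allows for three comparisons sharing one control.

5. Raise ten to the power of each difference and its limits. This gives variant-to-wild-type ratios that can be read directly against the project's target.

6. Retire any variant whose upper limit is below two, because the data exclude the required gain. If an interval includes both one and two, repeat that comparison with more mice, because similar averages alone do not establish a tie.

7. Record the format, dose, species and intervals with the decision, so that later readers know what was tested. There is no need to add a weaker delivery format before closing this screen.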